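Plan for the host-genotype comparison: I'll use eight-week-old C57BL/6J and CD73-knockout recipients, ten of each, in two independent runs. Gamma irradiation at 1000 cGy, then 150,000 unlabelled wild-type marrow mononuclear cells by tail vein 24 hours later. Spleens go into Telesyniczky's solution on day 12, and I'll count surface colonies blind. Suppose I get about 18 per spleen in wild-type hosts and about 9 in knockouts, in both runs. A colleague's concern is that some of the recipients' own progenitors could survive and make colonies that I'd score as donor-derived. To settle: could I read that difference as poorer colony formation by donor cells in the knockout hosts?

The colleague's concern depends on how many host progenitors survive 1000 cGy. Spleen colony-forming cells lose roughly 63% of their remaining number with each additional gray, leaving around one in 10,000 to 100,000 at this dose. With a few thousand to perhaps ten thousand positioned to form spleen colonies, the expected background is about one colony per spleen or fewer. By comparison, marrow yields roughly one day-12 colony per 10,000 injected cells, so 150,000 cells should give about 15, close to the wild-type count.

For host survival to explain the difference, wild-type spleens would need about nine more endogenous colonies than knockout spleens. That requires at least a tenfold excess over the expected background, equivalent to underdosing by two gray or more. Greater radiosensitivity in the knockouts could remove only the fraction of a colony normally present, while greater resistance would narrow the gap. Irradiated, uninjected mice of each genotype would document the background, but the inference does not hinge on them.

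Counting saturation is the other consideration. Day-12 colonies are roughly 2–3 mm across on a spleen about 15–20 mm long, so at 18 per spleen some may merge. This would mainly undercount the wild-type group and make the observed difference slightly conservative.

The result can therefore be read as roughly halved spleen colony formation by wild-type donor cells in CD73-knockout hosts. Because the graft is the same, the difference points to the irradiated host environment. The counts do not distinguish reduced homing to the spleen from poorer survival or growth after arrival.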